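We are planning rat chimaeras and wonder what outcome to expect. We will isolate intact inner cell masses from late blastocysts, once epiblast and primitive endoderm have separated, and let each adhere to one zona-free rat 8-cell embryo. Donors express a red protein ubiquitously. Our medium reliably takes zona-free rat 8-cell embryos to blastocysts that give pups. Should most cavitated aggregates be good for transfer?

Rat embryo culture is what usually worries people, but your medium already supports the stages you need. I would question the assumption that a layered graft can be enclosed equally well from any direction. When one face is an epithelium and lies away from the enclosing cells, it may stay on the exterior. The probable reason is that one polarised sheet cannot spread across another.

In mice, a late ICM whose primitive endoderm faces away from a single host keeps that endoderm on the surface, in place of trophectoderm. The embryo cavitates and implants, but does not reach term. Your pairs have the same geometry, so I suspect that cavitation will overstate your usable yield, and that missing pups could be blamed on poor donor potency. I can't say that rats behave identically, or how large the loss would be.

The mouse remedy is to put the endoderm against the blastomeres, with the epiblast facing away, and I would test that before committing recipients. Your red label won't distinguish the faces, and judging by shape is unvalidated, so obtain a live endoderm marker. Assemble a small batch each way round under fluorescence, using phytohaemagglutinin to hold them; 300 µg/ml in M2 is the mouse starting point. At the blastocyst stage, stain for CDX2 and GATA4. If the rule carries over, only the endoderm-first pairs should consistently have continuous trophectoderm and no surface endoderm, and you should assemble all your transfer embryos that way.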